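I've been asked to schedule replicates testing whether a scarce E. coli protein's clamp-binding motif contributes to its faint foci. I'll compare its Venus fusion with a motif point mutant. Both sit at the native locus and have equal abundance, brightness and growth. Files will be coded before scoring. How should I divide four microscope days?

Scorer bias is the obvious worry, but the coding handles it.

I'm attributing faint spots to one piece of a labelled molecule, which goes wrong if the comparison also removes the label, since its effects then join the difference. Venus alone can give foci in roughly 30% of cells where untagged cells give almost none. That varies between labs, and needs checking whenever untagged cells are the baseline.

Here, however, both strains contain the same amount of Venus, attached to the same protein. Only the motif changes, so a difference can't come from adding the fluorophore.

I'll image fresh cultures of both strains each day, alternate their order, and analyse the four paired differences. A consistent drop in the mutant will show that the motif contributes.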